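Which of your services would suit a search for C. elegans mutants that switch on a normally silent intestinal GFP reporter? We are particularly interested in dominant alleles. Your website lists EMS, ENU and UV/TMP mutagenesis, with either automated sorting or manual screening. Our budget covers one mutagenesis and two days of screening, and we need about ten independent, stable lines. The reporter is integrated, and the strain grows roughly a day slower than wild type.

I'd choose EMS with automated sorting. Dominant alleles often require rare, specific missense changes, so you need plenty of point mutations and far more animals than anyone could inspect in two days. ENU gives a broader range of substitutions and would suit a follow-up screen, while UV/TMP is better for deletions. Manual screening wins mainly when the signal is faint or confined to a few cells.

Use 50 mM EMS for four hours on synchronised larvae at about L2 (L1 to L3 is fine), timing your strain's first moult on a pilot plate. EMS damage can take several divisions to become a mutation, so treating adults, and probably to a lesser extent the usual late L4s, can give mosaic F1s that glow but don't transmit. Then split the parents into twenty to thirty pools. Sibling clusters are usually small, and keeping one line per pool ensures independence. Spend the first day sorting around 100,000 synchronised F1s for dominants. Book the second a generation later for F2s, which provides recessives as a fallback, since ten dominant lines cannot be guaranteed. Time both dates from your strain's growth, allowing for further delay and smaller broods after EMS.

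Gut autofluorescence will be the main source of false positives. Sort well-fed L4s, set gates using untreated reporter worms, and compare green against red fluorescence to exclude dead or autofluorescent animals. Avoid starvation and contamination, which can induce some intestinal reporters.

Aim to single out 100 to 200 candidates, because many will be sterile or fail to transmit. Keep those with glowing progeny, freeze them promptly, and backcross to the reporter strain. Green hermaphrodite cross progeny from mutant fathers confirm dominance.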